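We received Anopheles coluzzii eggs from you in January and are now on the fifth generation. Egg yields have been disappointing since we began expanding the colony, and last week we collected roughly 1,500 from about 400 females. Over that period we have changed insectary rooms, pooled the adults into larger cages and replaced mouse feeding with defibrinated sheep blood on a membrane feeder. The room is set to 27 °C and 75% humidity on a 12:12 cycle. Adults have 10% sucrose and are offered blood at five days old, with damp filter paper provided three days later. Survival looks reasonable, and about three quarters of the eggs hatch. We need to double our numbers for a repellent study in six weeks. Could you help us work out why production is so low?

The likeliest cause is the switch from mice to sheep blood on a membrane. You are getting about four eggs per female, while one that feeds well and lays should give 50 or more, so probably only a minority are contributing. Mouse-adapted colonies often take poorly to membranes, and sheep blood can also give smaller clutches. Your room settings are fine.

Remove sugar about 12 hours before feeding, leaving water. Offer blood under a week old at 37 °C through thinly stretched Parafilm, for 30 to 45 minutes in darkness, with two or three feeders per cage. A worn sock beside the feeder helps. Feed again two or three days later, since small females often need two meals for their first batch.

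Next I'd suspect poor mating in the new cages or room. Your hatch rate doesn't exclude this, because virgins rarely lay. Provide 30 to 60 minutes of dusk, eliminate stray light at night, and avoid larval crowding, which produces small adults. The third possibility is egg retention because the paper dries or is hard to find. Offer several dark, paper-lined cups of shallow water for two nights. If the new cages are very large with shiny floors, check for eggs there too. Should you find any, aim a dim lamp overnight at a cup near where females rest. This can guide gambiae to the cup, but check that it helps your coluzzii.

One cycle should separate these. Score 50 females straight after feeding, aiming for at least 70% fully engorged, then dissect 20 fed females after egg collection. Insemination below about 70% suggests a mating problem, inseminated females holding mature eggs implicate the laying site, and undeveloped ovaries suggest inadequate meals. If possible, also compare mouse and membrane feeding in two of your original cages, with 50 females each.

Six weeks allows only about two generations, so make these changes now. If the next collection is still poor, return to the original cages and to mice, if your approval covers it, or try fresh bovine or screened human blood. Just 150 laying females should give around 7,500 eggs. Hatch the study batch about 18 days before testing, at roughly 200 larvae per litre.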